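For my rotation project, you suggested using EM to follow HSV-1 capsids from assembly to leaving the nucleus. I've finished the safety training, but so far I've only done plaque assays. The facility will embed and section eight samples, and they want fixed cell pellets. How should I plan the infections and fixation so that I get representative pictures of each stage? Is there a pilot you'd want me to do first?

I'd use one synchronised, high-MOI time course in Vero cells, or whichever line you titre on. For the eight samples, take a mock and 8, 12 and 16 hours, from two independent infections. Expect nuclear capsids by 8 hours and more egress at 12 to 16.

Do pilot it first. Stain coverslips for ICP4 and VP5 at those times to confirm over 90% infection and check timing, and practise making a pellet.

- Infect a nearly confluent 10 cm dish per sample at MOI 10 for an hour, rocking regularly, then wash and add warm medium.
- Confirm the facility's fixative, typically 2.5% glutaraldehyde with 2% formaldehyde in 0.1 M cacodylate, pH 7.4. Handle it with fume extraction.
- Fix on the dish for an hour at room temperature, scrape gently, and spin at about 1,000 g for five minutes. Avoid trypsin.
- Keep pellets about 1 mm thick and submerged at 4°C. Never freeze them.

Image 20 or so systematically chosen nuclei per sample, scoring empty A, scaffold-containing B and DNA-filled C capsids. Follow each nuclear rim all the way round, because budding and perinuclear particles are short-lived and scarce. If you find none, request more sections from the later blocks. A US3 kinase mutant accumulates perinuclear virions and would be a useful follow-up, though it won't represent normal frequencies.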